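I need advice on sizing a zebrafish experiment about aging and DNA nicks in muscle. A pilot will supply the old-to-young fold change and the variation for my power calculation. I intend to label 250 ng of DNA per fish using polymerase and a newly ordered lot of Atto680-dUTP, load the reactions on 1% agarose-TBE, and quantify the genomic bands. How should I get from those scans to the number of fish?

Taken at face value, your pilot could understate the fold change and mislead the power calculation. Limited experience shows that some Atto680-dUTP lots contain fluorescent impurities running just behind genomic DNA, where they can be counted as labeling.

First run an unpurified reaction with DNA and your normal dye amount, omitting polymerase, alongside the dimmest sample. Load directly only if its signal is negligible by comparison. Otherwise, clean samples and controls on P30 spin columns and confirm that the background is gone. Calculate fish numbers only from DNA-normalized pilot values that pass this check.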